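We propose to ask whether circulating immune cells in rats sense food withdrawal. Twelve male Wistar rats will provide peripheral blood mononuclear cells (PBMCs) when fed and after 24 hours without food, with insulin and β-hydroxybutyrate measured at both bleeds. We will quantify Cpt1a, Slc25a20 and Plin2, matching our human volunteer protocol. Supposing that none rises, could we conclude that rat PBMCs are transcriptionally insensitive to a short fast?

Most reviewers would ask whether the rats had really fasted, but your insulin and ketone measurements will settle that.

My concern is that a negative conclusion would rest on indicators chosen in another animal. Two species can both respond to a stimulus while changing different transcripts, so a borrowed panel may stay silent in cells that are responding.

All three of your genes are PPARα targets that rise in fasted human PBMCs. If rats don't share that behaviour, you would report insensitivity after examining only one pathway. Mice give grounds for suspicion. After a 24-hour fast, their PBMCs can show no clear rise in Cpt1a or Slc25a20, and a fall in Plin2, while the SREBP-1 lipid synthesis pathway is repressed. Nobody knows why the species differ, and results are mixed between laboratories. Whether rats resemble mice here has to be tested.

Please add Srebf1, Insig1 and Scd1, the genes to use in mice, and pilot all six in rat PBMCs. Take fed samples about two hours after lights-on, take fasted samples at the same hour, and make sure that fed expression is high enough for a decrease to be measurable. If rats follow the mouse pattern, the added genes should fall across the group. In that case, use their repression to confirm the response, and conclude only that your original three markers were not induced.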